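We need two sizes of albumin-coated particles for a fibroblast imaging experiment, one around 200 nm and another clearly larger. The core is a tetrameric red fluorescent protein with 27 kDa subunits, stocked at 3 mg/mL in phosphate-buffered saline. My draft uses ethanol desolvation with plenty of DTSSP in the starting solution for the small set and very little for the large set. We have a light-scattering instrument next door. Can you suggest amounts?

Your assignments may well come out reversed, because more DTSSP during desolvation can build bigger particles.

For the small set, omit it from the starting solution. Feed four volumes of ethanol into 1 mL of stock at 1 mL/min, stirring at 600 rpm. Harvest at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer containing 3 mg/mL albumin. An hour with 5 mM DTSSP at 4 °C then secures core and coat together. Finish with a 15-minute quench in 30 mM Tris, pH 7.4, and a wash.

For the large set, keep everything the same but include DTSSP before the ethanol, trying 0.5, 1 and 2 mM. Multiplying by 27 and dividing by 3 gives 4.5, 9 and 18 molecules per subunit. These doses are exploratory, since the trend rests on one protein.

Size replicate batches in a common buffer, and confirm by electron microscopy that the large ones are single particles. Check recovery of the small set, which may need a minimal early dose if its cores redissolve.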